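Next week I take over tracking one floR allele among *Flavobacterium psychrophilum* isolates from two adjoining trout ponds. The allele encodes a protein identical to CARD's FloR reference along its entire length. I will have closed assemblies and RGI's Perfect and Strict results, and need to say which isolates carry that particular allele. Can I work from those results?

Yes, I can. Carriers go missing when a variant scores below the bitscore cutoff and isn't nudged to Strict, as with this species' 99%-identical floR variant in online RGI of 2023–2024. That calls for a known-carrier check and, if it fails, a look at Loose hits and a second tool.

My target's protein is identical to the reference, so RGI reports it as Perfect, and hiding Loose hits cannot remove it. I'll take the Perfect floR hits, match their DNA to our allele, and keep the usual settings.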